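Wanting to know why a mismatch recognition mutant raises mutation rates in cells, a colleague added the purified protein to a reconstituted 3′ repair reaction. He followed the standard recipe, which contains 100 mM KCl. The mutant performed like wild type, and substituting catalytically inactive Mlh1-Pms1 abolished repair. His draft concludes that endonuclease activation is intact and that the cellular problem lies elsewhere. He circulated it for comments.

The conclusion is premature. His control establishes that incision is necessary, but ordinary salt can let a poor activator support full repair.

He should compare mutant and wild type at 100 and 140 mM KCl, including salt from protein stocks, and measure direct nicking at identical totals. If wild type suffers, he should lower the upper concentration. A background-corrected mutant-to-wild-type ratio that drops as salt increases would expose the defect. Support for these particular concentrations is limited to one mutant, so even passing both would not overrule the genetics.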